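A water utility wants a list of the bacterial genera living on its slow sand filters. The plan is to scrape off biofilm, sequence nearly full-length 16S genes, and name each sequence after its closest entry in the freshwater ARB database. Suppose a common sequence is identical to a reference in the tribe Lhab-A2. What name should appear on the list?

Consider how a sequence acquires its name. Curators group references into tribes, and a classifier copies the nearest reference's tribe onto your sequence. A perfect match makes the copying secure, but inferring a genus also requires the whole tribe to lie within that genus.

In one version of this database, Lhab-A2 fails that requirement. It holds LimD, inside Limnohabitans, and GKS16, related to Polaromonas. Both receive the same label, so the label supports only their shared family.

It follows that a genus call needs evidence that separates the two. A workable source is placement. Collect the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, since a tree can reveal affinity only to what it contains. Realign them together with the biofilm sequences, for example in MAFFT. Check in one bootstrapped tree whether your sequence joins LimD, marked by clones FukuN55 and PIB-25, or GKS16, marked by GKS16 and JEG.e1.

Write Limnohabitans if it joins LimD with good support. Otherwise, write "Comamonadaceae, Lhab-A2".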